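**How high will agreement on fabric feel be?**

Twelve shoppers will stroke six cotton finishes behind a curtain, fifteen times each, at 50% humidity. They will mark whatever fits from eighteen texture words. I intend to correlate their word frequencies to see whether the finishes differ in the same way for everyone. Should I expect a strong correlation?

**Best answer**

Your respondents have several ways to record one impression. Whenever that is so, two people can track a difference perfectly and have no entries in common, which an entry-by-entry comparison scores as disagreement.

A softened cotton may become "silky" for one shopper and "smooth" for the next. I would therefore suspect a weak correlation, even if your finishes feel reliably different, though I can't say how weak.

Comparing words can hide much of the agreement on how a sensation changes. Baseline correction won't recover it, because "silky" is still never compared with "smooth". Work out the Euclidean distance between every two finishes from each shopper's own word proportions. That gives fifteen unique distances per person, leaving out each finish's zero distance from itself. Correlate those lists across shoppers, and put the mean next to your word correlation to see how much vocabulary is costing you.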